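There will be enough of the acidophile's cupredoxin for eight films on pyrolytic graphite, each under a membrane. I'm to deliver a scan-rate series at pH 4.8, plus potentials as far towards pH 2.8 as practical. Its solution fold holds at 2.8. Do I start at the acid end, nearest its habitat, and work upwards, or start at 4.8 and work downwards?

The two orders are equivalent only if exposure leaves no lasting mark. Stability in solution can't promise that for an adsorbed protein, whose contact with the solid may bend it out of its working shape.

This cupredoxin on graphite could be almost silent by pH 3.5, perhaps through such distortion, and stay so back at 4.8. In that case, starting low would sacrifice the scan-rate series and could persuade me that the batch was inactive. I couldn't count on added salt to restore the wave.

Downwards, then, treating each acid exposure as possibly final. Film one gives the scan-rate series. Film two is the control, with identical buffer swaps all at 4.8. The others each visit one lower pH, beginning with 4.5, 4.2 and 3.9, and return. I'll compare their final-to-initial baseline-subtracted peak areas with the control's, stop when recovery drops, and report potentials only above that limit.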